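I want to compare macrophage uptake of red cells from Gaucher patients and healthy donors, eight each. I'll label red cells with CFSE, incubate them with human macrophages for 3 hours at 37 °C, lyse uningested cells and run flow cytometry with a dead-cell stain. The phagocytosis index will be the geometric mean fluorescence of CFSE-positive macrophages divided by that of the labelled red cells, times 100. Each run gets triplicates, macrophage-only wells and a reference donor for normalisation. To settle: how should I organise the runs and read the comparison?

CFSE binds covalently to red cell proteins, so each engulfed cell brings a roughly fixed amount of dye into the macrophage. Lysis removes the cells left outside, and dividing by the fluorescence of the labelled red cells corrects for differences in staining between donors.

Could total fluorescence misrepresent the number engulfed? Acidification and digestion alter the signal, so the index is not a literal count. To distort the comparison, though, dye from patient cells would have to behave substantially differently after ingestion. Both groups have the same dye, macrophages and three-hour incubation, and their starting brightness is accounted for, so the index is a reasonable measure of relative uptake.

Put patients and controls together in every run, for example two of each in four runs, using one macrophage preparation per run. Match the time since blood collection, and keep the labelling, red cell to macrophage ratio and lysis time constant. Include the reference donor each time, and acquire macrophages and labelled red cells at the same fluorescence settings. Gate on live, single macrophages and set the CFSE threshold with the macrophage-only wells.

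Average each donor's triplicates, then divide by that run's reference index. The sample size is eight per group, because the donor is the independent unit. Plot all sixteen values and compare their logarithms in a model that includes group and run, reporting the fold difference with its confidence interval. Give the percentage of CFSE-positive macrophages alongside, since it shows how many took part, while the index shows how much each of those ate.

A higher patient index means more red cell uptake per engulfing macrophage, and a higher percentage means more macrophages engulfed them. If both ratios are near one with narrow intervals, there is little difference in uptake under these conditions.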